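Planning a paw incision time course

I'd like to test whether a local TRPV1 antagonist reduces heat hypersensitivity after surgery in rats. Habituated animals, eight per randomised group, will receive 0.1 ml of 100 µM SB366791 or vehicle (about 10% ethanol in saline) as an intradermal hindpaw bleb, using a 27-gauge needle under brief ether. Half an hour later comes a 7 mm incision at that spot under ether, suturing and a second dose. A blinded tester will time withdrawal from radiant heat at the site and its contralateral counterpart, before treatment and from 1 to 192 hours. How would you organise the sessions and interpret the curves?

Your injections land exactly where you will test, so it's worth asking how much they alter the paw themselves. Two punctures, a bleb and 10% ethanol can irritate skin, and ethanol can sensitise TRPV1. However, the fluid and ethanol disperse quickly, and their effect should be small beside that of a sutured incision. Both groups also receive them, so they would have to numb the paw or drive latencies to the floor to spoil the drug comparison, which is unlikely. Lingering ether could slow withdrawal, but recovery from brief exposure should be largely complete by one hour, and the contralateral paw will reveal any remainder.

I'd habituate the rats to the apparatus for two or three days and take baselines with the lamp set for withdrawal at roughly 10–12 seconds, with a cutoff near 20. Stagger the surgeries so that each rat keeps the same injection and testing intervals. Test at about 1, 2, 4, 6, 24, 48, 72, 96, 144 and 192 hours, keeping the daily sessions at the same hour. Allow 15–20 minutes for settling, then average three readings per paw about five minutes apart, making sure the wound rests on the glass if you heat from below.

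Your design should answer the question as it stands. Expect vehicle-treated paws to fall to roughly a third to a half of baseline latency within hours, remain sensitive for a couple of days and largely recover by 192 hours, while contralateral paws stay fairly flat. If the antagonist works, the treated curve will sit above vehicle, most likely in the first hours, and converge as the drug clears. That gap, with unchanged contralateral latencies, supports a local reduction in heat hypersensitivity. Separation lasting days would suggest that early blockade limited the development of sensitisation, while longer latencies in both paws would suggest a systemic effect.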